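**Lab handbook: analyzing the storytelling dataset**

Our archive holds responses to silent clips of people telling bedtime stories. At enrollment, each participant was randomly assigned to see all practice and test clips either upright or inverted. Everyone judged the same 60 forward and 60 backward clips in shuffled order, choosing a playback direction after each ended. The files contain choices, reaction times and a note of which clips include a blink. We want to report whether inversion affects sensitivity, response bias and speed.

Bias and speed comparisons become doubtful when one observer meets upright and inverted faces unpredictably. Orientation may then serve as a cue to the answer, and changing between orientations may slow inverted trials. The usual remedy is to block orientation in counterbalanced order. Here, each participant saw only one orientation, so nobody switched and orientation could not distinguish one trial from another. Proceed with the standard comparison of independent groups.

1. Apply the same exclusion rules to both groups, so that data cleaning does not introduce a difference. Remember that low accuracy with inverted faces may reflect real difficulty.
2. For each participant, calculate H, the share of forward clips called "forward", and F, the share of backward clips called "forward". Both are needed because percent correct conceals response preferences.
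3. Replace rates of 0 with 1/120 and rates of 1 with 119/120. This half-trial adjustment keeps the next calculation finite.
4. Obtain d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. The first measures discrimination, and the second is negative when someone favors "forward".
5. Average each participant's log reaction times, since raw times are usually skewed.
6. Compare the groups on all three measures with Welch's t tests and confidence intervals, because each person contributes to only one orientation.
7. Test each group's criterion against zero as well. Two groups can match each other while both leaning toward "forward".
8. Summarize clips with and without blinks separately, because blinks tend to make direction easier to see, and clips lacking them tend to draw more "forward" answers.
9. Report any differences as effects of viewing orientation, and describe the random assignment that supports this reading. There is no reason to add a switching caveat or collect another control group.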